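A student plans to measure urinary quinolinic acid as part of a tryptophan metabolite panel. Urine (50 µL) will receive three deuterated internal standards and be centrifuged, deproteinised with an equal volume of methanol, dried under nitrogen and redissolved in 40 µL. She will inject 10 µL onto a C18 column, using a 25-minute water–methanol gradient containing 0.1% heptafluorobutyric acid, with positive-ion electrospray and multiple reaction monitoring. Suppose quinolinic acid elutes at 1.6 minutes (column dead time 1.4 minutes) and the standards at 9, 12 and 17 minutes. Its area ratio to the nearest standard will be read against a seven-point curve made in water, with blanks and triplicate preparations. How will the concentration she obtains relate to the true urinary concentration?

The detector counts quinolinic acid ions that escape the spray, so I need to know what else is in the droplets at 1.6 minutes. The retention factor is only about 0.14, which puts it with urine's salts, urea and other unretained material. Methanol removes protein but leaves most of these, and drying does not dilute them. Salts at roughly 100 millimolar will accompany an analyte at perhaps tens of micromolar, so severalfold suppression is plausible.

Would the internal standard correct that? It would need to suffer the same proportional loss, but the nearest elutes at 9 minutes, long after the salts have passed. The water calibrators share any suppression from heptafluorobutyric acid, but contain no urine salts. Triplicates could therefore agree closely and all be wrong.

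If there were no quinolinic acid, could I still see a peak? An unretained compound sharing the transition could give one, and reagent blanks would not reveal it. A qualifier ion ratio would help check this, although I think such interference is less likely to dominate than suppression.

I expect her result to underestimate the true concentration, possibly severalfold, by a factor that varies between urines and that creatinine normalisation will not reliably correct. She should add isotope-labelled quinolinic acid before preparation and preferably move the peak away from the void with a mixed-mode or HILIC method. Comparing standard-addition slopes in several urines with the slope in water would measure the bias.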